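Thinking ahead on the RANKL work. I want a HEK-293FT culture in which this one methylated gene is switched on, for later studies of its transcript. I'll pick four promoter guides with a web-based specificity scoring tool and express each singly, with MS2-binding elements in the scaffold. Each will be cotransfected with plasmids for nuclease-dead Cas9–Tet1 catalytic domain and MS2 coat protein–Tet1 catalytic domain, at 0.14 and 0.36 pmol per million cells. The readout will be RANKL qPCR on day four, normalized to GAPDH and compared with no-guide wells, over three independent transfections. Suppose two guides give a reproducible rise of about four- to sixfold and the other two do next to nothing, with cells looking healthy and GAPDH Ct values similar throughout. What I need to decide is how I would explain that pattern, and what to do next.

Let's start with what our guide-picking tool assumes. Specificity scores were mostly developed for Cas9 cutting, which needs extensive pairing, whereas dead Cas9 can bind shorter matches. We could therefore be delivering Tet1 to other genes, or obstructing them, despite good scores. But for that to explain our result, two different guides would each have to hit something that raises RANKL by a similar amount. Provided they don't largely overlap, their stray targets should differ, so action at their shared promoter is much likelier. Healthy cells and steady GAPDH argue against a broad disturbance, although they can't exclude changes in individual genes.

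Next, we should ask whether Tet1 is acting simply by being overexpressed. Our no-guide wells contain both fusions, and the two inactive guides show that assembling the complex isn't enough. A general effect can't readily produce this pattern. Binding alone might contribute at the successful sites, but without a conventional activation domain it is a less likely source of the whole rise.

Finally, relative qPCR relies on a measurable baseline, and a methylated gene may barely supply one. Five times very little can still be little. A reproducible, guide-specific rise is unlikely to be detection noise, but we should check raw RANKL Ct values and no-reverse-transcriptase controls to see how much transcript we have to work with.

We can reasonably explain the pattern as targeted activation, probably because two guides bring Tet1 within reach of CpGs that restrain transcription, while the others bind poorly or sit in less useful positions. Two successes out of four is unsurprising. We should take both working guides forward, confirm promoter demethylation by bisulfite sequencing, and compare them with catalytically inactive Tet1 in both fusions. For transcript studies, we can harvest around day four and enrich for transfected cells if needed, checking persistence before treating the culture as stably switched on.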